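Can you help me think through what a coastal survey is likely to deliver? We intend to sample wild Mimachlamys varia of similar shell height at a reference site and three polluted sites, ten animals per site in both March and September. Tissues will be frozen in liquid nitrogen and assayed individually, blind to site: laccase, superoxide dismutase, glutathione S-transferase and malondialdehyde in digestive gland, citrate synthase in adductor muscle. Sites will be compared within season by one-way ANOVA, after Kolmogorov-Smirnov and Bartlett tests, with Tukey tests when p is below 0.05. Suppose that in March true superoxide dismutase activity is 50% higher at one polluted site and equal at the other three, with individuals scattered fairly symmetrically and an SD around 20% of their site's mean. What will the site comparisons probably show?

If this survey gave the wrong answer despite passing its checks, the likeliest statistical cause would be unequal variance that Bartlett's test had missed. Setting the three equal sites to 100 gives them an SD of 20, while the elevated site has a mean of 150 and an SD of 30. The pooled SD is about 23, which slightly understates uncertainty for comparisons involving the high site and overstates it for the others.

That distortion is small beside the effect. With ten animals per site, Tukey's test requires a difference of roughly 28 units. The true difference is 50, with a standard error of about 11, so each comparison with the elevated site has roughly a 95% or better chance of significance. Differences among the equal sites have a standard error of about 9 and will seldom reach 28.

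The preliminary tests could also interrupt the analysis. Fairly symmetric data will rarely fail Kolmogorov-Smirnov when it is applied within sites or to residuals, but Bartlett's test may flag the variance difference in roughly one survey in four or five. Because the SD is proportional to the mean, a log transformation deals with this, as would Welch's ANOVA with Games-Howell comparisons. Either should usually give the same conclusion.

The March ANOVA will therefore very probably be significant, typically with F around 12 or 13 on 3 and 36 degrees of freedom and p below 0.001. In roughly nine surveys out of ten, Tukey's test will place the affected site above the reference and both other polluted sites, with no significant differences among those three. The estimated elevation will usually be about 35 to 65%. The supposition makes no prediction for September or the other markers, and unchanged superoxide dismutase at two polluted sites would not show that they are clean.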